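A hasty reader of yeast plates can dismiss a working phosphate transporter. Given only inorganic phosphate, cells relying on a weak transporter may not grow, probably because it must meet their entire demand before any growth shows.

The enzyme AirID, which attaches biotin to nearby proteins, invites a similar mistake. Tested alone for labelling of itself, it looks dead even when active, possibly because it offers no accessible attachment points. Both tests demand something beyond the activity being tested.

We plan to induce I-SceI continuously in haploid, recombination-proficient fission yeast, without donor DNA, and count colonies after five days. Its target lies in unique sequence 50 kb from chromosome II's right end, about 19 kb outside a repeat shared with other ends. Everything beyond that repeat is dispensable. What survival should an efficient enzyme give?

Here too the signal needs a second event, and whenever that event fails, real activity goes unrecorded. Cutting corresponds to transport or catalysis, while the extra demand is that the break be fatal.

At this location it rarely is. Expect survival near 100%, making an excellent enzyme look useless. The cell discards the tip, and degradation runs inward to the repeat, which recombines with another copy to acquire a new end. No target remains to be recut.

For a killing assay, move the target to an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Otherwise, put a marker beyond the cut, induce without selecting for it, and score its loss above uninduced background. Confirm losses by PCR, and validate that score against directly measured cutting.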